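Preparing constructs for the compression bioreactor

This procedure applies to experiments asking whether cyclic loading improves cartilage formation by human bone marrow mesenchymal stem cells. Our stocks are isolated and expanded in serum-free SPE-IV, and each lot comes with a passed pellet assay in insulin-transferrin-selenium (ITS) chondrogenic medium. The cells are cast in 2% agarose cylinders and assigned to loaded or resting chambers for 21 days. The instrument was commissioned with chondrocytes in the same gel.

1. Fill every chamber with chondrogenic medium containing 5% SPE-IV, keeping the other additives at their usual final concentrations. ITS pellet medium alone may not sustain these stem cells in agarose, whereas the supplemented medium supports survival and permits differentiation. Neither the lot assay nor the commissioning run tests this, because pellets and chondrocytes manage without the supplement.
2. Include it at every exchange, daily for the first three days and then every two to four days. Treat loaded and resting chambers alike so that medium does not confound the loading effect.
3. Do not swap it for ITS+ without testing. Nobody knows whether albumin is what protects the cells.
4. Keep spare resting cylinders with and without SPE-IV, and stain them for live and dead cells around day 10, together with a loaded cylinder. Use undigested gel, since extraction may add deaths. The dose has little evidence behind it and needs confirming under load.
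5. Assess intracellular procollagen IIB at harvest, because differentiated cells may not yet have deposited collagen matrix.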